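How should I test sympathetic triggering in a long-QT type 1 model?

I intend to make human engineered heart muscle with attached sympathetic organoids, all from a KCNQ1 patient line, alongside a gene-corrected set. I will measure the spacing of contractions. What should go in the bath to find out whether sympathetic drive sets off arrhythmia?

Challenge both innervated genotypes two ways, using 30 µM nicotine under 100 nM atropine to stimulate the neurons and 1 µM isoprenaline separately. When muscle and organoid carry certain KCNH2 loss-of-function variants, the first provokes irregular beating that the second misses. Whether KCNQ1 behaves likewise is open, so let your own comparison settle it. Assess interval variability and extra beats against baseline. Also give neuron-free mutant muscle the nicotine challenge, suspecting direct drug action only if it becomes more irregular than at rest. Don't rule out triggering on isoprenaline alone.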